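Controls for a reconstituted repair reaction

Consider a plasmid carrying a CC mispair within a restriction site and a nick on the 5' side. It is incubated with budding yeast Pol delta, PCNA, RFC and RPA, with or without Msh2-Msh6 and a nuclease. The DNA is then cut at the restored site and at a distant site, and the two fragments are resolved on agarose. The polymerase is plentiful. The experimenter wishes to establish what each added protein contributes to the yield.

Yield does not climb steadily as components are added. It starts appreciable, falls almost to zero, and then recovers.

Prepare four reactions to see this. The four core proteins alone restore the site by strand displacement, leaving a flap that retards one fragment while the other migrates normally. Core plus Msh2-Msh6 gives almost nothing when the molar ratio of Msh2-Msh6 to PCNA trimer is about 1.3, for example 390 fmol to 300 fmol. Core plus nuclease shows what happens without mispair recognition. Core plus both gives mature fragments, using about 1 fmol Exo1 or 5 pmol Rad27 in 10 µL.

The fall depends on Msh2-Msh6 interacting with PCNA and does not require mispair binding. Competition for the clamp is a plausible but unproven explanation. Titrate the ratio locally, and confirm that extra PCNA restores product.

Measure nuclease activity as the fourth reaction minus the second. Subtracting the first would remove background that Msh2-Msh6 has already suppressed. Tabulate mature product and total cleavage separately. No such dip is expected with Pol epsilon, or with too little Pol delta to generate background.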